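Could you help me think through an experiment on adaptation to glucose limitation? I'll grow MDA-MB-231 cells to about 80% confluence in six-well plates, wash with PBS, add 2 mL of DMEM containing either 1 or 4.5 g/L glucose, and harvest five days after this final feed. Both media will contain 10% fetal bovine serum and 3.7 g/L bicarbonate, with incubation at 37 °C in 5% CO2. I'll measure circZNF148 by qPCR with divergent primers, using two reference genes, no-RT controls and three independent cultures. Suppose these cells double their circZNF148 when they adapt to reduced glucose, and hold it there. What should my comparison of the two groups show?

The circle's abundance depends on the glucose the cells actually experience, so that supply needs following first. Two millilitres provides about 11 µmol at 1 g/L and 50 µmol at 4.5 g/L. A well at 80% confluence holds roughly a million of these highly glycolytic cells, consuming perhaps 5 to 10 µmol daily, and more as they multiply. The low-glucose wells will therefore run out in about one to two days. The controls will lose half to all of their glucose by day five, converting much of it to lactic acid, and may begin inducing the circle themselves.

Next comes harvest. After three or more days without glucose, many MDA-MB-231 cells will die and detach, taking their RNA with them. In the remainder, linear reference transcripts may decline faster than the stable circle, inflating its apparent level. Both reference genes could shift together, and no-RT controls would reveal nothing.

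The comparison should not be expected to show the true doubling. It will probably compare starved survivors with crowded, acidified, partly depleted controls, and the ratio could be compressed or inflated. To recover the twofold difference, about one qPCR cycle, seed sparsely, use more medium, replace it at least daily and confirm glucose levels in the spent medium.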